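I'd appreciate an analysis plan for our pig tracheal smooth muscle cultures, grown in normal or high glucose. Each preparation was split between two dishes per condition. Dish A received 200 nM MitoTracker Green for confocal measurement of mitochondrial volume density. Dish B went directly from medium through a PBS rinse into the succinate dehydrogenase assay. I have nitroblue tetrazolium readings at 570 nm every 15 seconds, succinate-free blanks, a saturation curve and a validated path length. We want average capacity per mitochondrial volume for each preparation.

You can analyse these data in the standard way. MitoTracker Green can lower maximal succinate dehydrogenase activity when the cells being assayed have been loaded with it, even after washing and with an artificial electron carrier. Your dye went only into dish A, while every rate comes from dish B. You therefore need neither a correction nor a repeat with matrix-targeted GFP.

1. Fit each dish B cell's calibrated optical density against time over the linear period, leaving out the nucleus.
2. Take away the matching blank slope.
3. Convert to formazan production using (net optical density change per minute)/(26,478 M⁻¹ cm⁻¹ × path length in cm).
4. Average those rates and divide by the mean volume density from the corresponding dish A, with all stacks processed alike.
5. Compare glucose conditions within preparations, treating each preparation as one replicate.

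Separate dishes give population averages, which is just what you asked for. Name the volume label in your report, and describe the result as enzyme capacity under assay conditions, since it does not measure ongoing respiration.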